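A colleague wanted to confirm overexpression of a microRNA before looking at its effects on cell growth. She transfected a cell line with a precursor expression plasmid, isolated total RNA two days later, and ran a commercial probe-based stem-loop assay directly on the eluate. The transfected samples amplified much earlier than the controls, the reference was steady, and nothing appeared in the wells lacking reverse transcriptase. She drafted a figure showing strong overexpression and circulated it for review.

The size of the increase is not yet established. Plasmid passes through RNA purification, and these assays can detect precursor-encoding DNA even with a probe. Her negative control looks reassuring, but most of the false signal arises only when reverse transcriptase is present, probably because the enzyme also copies DNA. Leaving it out removes the artifact along with the real signal.

She should return to the stored RNA and incubate 5 µg for one hour at 37°C in 20 µL of 1× buffer containing 4 units of RNase-free DNase I and 40 units of RNase inhibitor. A second portion should be handled identically without DNase. After adding EDTA to 5 mM, heating at 75°C for 10 minutes and chilling, she should requantify both and reverse transcribe 10 ng of each.

Taking ΔCt as target minus reference, 2^(ΔCt treated − ΔCt mock) estimates the overstatement. Each cycle of difference means about twofold. Pure plasmid run with and without DNase will show whether digestion worked. The figure should then be redrawn from treated samples, including treated controls.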